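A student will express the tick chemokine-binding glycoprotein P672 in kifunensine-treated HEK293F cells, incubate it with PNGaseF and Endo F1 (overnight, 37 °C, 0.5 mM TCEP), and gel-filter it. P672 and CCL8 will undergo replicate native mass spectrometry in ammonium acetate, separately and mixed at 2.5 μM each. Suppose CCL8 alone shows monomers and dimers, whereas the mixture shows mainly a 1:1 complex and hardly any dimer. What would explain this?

Let's ask what differs between our two CCL8 spectra besides binding. Dimerisation depends on concentration, but with CCL8 at 2.5 μM in both, in the same buffer, dilution cannot explain the loss. Adding P672 could suppress ionisation, and that needn't cancel equally for monomer and dimer. At these low concentrations, though, suppression is unlikely to erase the dimer while producing a dominant new species with the mass of one P672 plus one CCL8. Nonspecific pairing during electrospray should also be minor.

We might worry that deglycosylation, or the overnight TCEP, weakened P672. To matter, it would have to push the dissociation constant into the micromolar range or inactivate much of the protein. Seeing mainly complex at 2.5 μM argues against both, although we cannot say that the affinity equals that of the glycosylated protein. Gel filtration also removes TCEP before it could reduce CCL8.

So our best explanation is that P672 binds CCL8 as a monomer and outcompetes its self-association. As free monomer is captured, dimers dissociate, leaving mainly the 1:1 complex. P672 plausibly covers part of the dimerisation surface, which in CC chemokines involves the N-terminus, but we would need interface mapping to distinguish direct overlap from a conformational effect.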